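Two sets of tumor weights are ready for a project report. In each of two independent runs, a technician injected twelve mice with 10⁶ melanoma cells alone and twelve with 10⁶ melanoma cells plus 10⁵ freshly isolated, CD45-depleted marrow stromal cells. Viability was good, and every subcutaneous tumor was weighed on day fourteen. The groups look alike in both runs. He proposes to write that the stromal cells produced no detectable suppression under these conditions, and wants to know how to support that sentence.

Each weight arises from the tumor's own growth, the net influence of the added cells, and variation among mice. Dividing the treated mean by the control mean therefore estimates the stromal effect at the particular dose injected.

That estimate can give a misleading picture of the cells when they are plentiful. Suppression that is evident at one stromal cell per ten tumor cells can dwindle at parity and vanish at two to one, so a null at those higher ratios needs a retest at 0.1.

Here the ratio is 10⁵/10⁶, which is already 0.1. The excess that can conceal suppression is absent, and the ordinary analysis applies.

For each run, he should calculate the fractional reduction as 1 − (treated mean/control mean). He can combine the runs by modeling log weight against treatment and run, then report the effect with its 95% confidence interval. Checking that interval shows how much suppression remains plausible.

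If it includes no effect, his sentence stands, with both cell numbers stated. Results vary among laboratories, and his independent repeat provides the appropriate local check.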